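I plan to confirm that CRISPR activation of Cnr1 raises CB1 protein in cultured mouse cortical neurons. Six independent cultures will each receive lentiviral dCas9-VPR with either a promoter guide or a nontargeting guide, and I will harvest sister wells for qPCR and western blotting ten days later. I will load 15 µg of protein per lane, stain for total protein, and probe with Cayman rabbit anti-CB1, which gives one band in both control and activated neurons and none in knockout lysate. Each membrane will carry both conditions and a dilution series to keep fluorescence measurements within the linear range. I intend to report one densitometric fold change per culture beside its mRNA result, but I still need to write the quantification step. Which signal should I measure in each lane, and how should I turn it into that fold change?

The antibody gives one band in both conditions and none in knockout lysate, so there is little doubt about which signal to measure. CB1 can run as several glycosylated forms or as aggregates, and if activation had pushed receptor into those, boxing one band could understate the increase. I see no extra species in the activated neurons, so I have no reason to sum other regions of the lane.

A strong induction could outrun the detection, with additional receptor giving less and less additional fluorescence and compressing the fold change. The dilution series on each membrane already addresses that, since it shows the range over which signal follows load. Uneven loading and transfer are handled by the total protein stain, which also spares me from assuming that a housekeeping protein ignores dCas9-VPR. The nontargeting guide accounts for transduction and expression of the activator, and having both conditions on one membrane lets differences between blots cancel.

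Protein need not rise as much as mRNA by day ten, because translation and receptor turnover also set its level. A smaller protein change would therefore be a plausible biological result and no reason to alter the measurement.

I am confident the ordinary method is right here, and I will go ahead with it. In each lane I will measure the integrated fluorescence of the single CB1 band, using the same size of box and subtracting local background. I will divide that by the background-corrected total protein signal from the whole lane. For each culture, the normalized value for the promoter guide divided by the normalized value for its own nontargeting control gives the fold change to place beside its mRNA result.

The six cultures are my six replicates. I will summarize their log2 fold changes with a mean and 95% confidence interval, then convert back to report a geometric mean fold change in total CB1 protein.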